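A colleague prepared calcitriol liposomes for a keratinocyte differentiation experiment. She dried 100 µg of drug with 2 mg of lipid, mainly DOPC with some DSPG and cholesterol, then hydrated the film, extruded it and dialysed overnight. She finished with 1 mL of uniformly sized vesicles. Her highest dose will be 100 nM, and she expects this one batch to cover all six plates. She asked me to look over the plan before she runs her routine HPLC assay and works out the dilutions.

Her plan is sound. Loading would be a concern if the main phospholipid were saturated DSPC, because cholesterol-containing DSPC liposomes keep only about 2% of their calcitriol through extrusion and dialysis, whether anionic or cationic, while looking normal in size and zeta potential. Her main lipid is unsaturated DOPC, which keeps roughly 60% even with DSPG present. She can expect about 145 µM, more than a thousand times her highest dose. I told her to keep the formulation, run the assay and dilute from its result as planned.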